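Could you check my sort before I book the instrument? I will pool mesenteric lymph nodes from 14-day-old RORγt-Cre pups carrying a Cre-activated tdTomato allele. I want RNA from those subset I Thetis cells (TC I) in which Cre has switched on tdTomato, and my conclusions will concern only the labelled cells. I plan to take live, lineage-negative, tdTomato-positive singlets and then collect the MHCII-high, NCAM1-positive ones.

Your tdTomato gate is right. Requiring an RORγt-driven label causes trouble when the goal is total TC I: in mesenteric nodes at this age, about 40–50% lack Rorc-Venus signal, and RORγt-Cre leaves most of those negative cells unlabelled too. For that goal, you would collect lineage-negative, MHCII-high, NCAM1-positive cells whatever their label.

You have defined your target by tdTomato itself, however, so unlabelled TC I fall outside your question. Book the sort as planned, and describe the RNA as coming from tdTomato-positive TC I.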